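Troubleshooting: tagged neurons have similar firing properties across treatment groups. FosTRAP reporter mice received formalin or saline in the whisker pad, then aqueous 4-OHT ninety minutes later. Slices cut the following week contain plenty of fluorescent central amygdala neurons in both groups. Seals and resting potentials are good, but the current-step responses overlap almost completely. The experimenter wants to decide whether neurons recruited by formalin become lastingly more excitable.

Likely cause: You may be patching many cells that responded to the injection procedure. Scruffing and puncture induce CreER in this region, and it is still present at ninety minutes. Those cells can dilute a real difference, and fluorescence cannot distinguish them from the ones you want.

Check: Count labeled cells in mice given 4-OHT alone. A clear excess in saline mice points to procedural labeling.

Remedy: Label a new cohort with 4-OHT five hours after the facial injection. Expect sham labeling to remain raised with a two-hour wait but to approach background with five, while sustained formalin activity still tags cells. Support for this interval is preliminary, so try both waits with both treatments. Choose by low sham labeling and a preserved formalin signal, even if fewer cells are available to patch. Then repeat the recordings, treating mice as replicates.

Limit: The later dose favors neurons active as sensitization sets in and can miss those confined to acute pain. It makes the excitability test interpretable but does not guarantee a difference.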